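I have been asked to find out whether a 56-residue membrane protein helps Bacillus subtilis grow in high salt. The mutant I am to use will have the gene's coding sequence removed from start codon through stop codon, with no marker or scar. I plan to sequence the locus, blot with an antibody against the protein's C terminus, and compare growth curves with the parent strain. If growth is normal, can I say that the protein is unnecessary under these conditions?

A protein's band can disappear while the allele's activity stays. I know this from Puumala virus NSs expressed from a plasmid, where a stop at codon 21 leaves inhibition of an interferon reporter intact, even though a tagged version of the first 20 residues does nothing. If I were getting a nonsense mutant, I would wonder whether a bacterial gene could do the same. I would then assay that exact allele, unfused, alongside wild type, an empty control and a matched allele that makes nothing.

So what could my strain still translate from this gene? The deletion runs from the start codon through the stop codon. That leaves no opening stretch to encode a peptide and no internal start to yield a shorter protein. This is already an allele with no product, and building another would add nothing.

I will confirm the deletion by sequencing, run the blot, and grow independent cultures beside the parent. If the curves match, I will report the protein as dispensable for growth at the salt concentrations tested.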